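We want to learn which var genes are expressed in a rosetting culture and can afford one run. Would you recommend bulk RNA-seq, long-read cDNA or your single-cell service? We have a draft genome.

I would choose bulk RNA-seq, which ranks var transcripts reliably and economically.

1. Enrich for rosetting, record the rosette frequency and harvest synchronised rings in the next cycle, about 10 to 16 hours after invasion.
2. Request stranded, paired 150 bp reads, around 20 to 30 million pairs per sample, with globin depletion. If possible, multiplex replicates and a non-rosetting control in the same run.
3. Map to your draft and also assemble de novo, since drafts often break or collapse var genes. Quantify on exon 1, because exon 2 is conserved. Usually one var dominates. If several are abundant and enriched, keep all as rosetting candidates, since even one absent from the control can be a passenger.

Long-read cDNA is better if your var loci are badly fragmented, although it undercounts long transcripts. Single-cell sequencing is worthwhile only if you need to know which genes individual parasites express. Keep spare RNA for qPCR confirmation.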